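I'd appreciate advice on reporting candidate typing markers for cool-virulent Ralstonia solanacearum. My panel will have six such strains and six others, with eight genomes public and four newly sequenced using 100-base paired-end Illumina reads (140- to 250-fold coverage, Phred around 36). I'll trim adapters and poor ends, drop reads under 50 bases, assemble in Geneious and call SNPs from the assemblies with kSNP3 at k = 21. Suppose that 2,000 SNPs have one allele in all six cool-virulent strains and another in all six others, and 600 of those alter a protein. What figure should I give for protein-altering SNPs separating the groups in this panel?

Report 600 protein-altering SNPs, which is 30% of the 2,000 SNPs that separate the two groups in your panel.

Each of those sites meets both of your conditions: it has one allele in all six cool-virulent strains and another in all six comparison strains, and the substitution changes a protein. The remaining 1,400 also distinguish the groups and are equally eligible as typing markers, since a marker does not need to affect function.

It is reasonable to ask whether mixing public genomes with new assemblies could inflate the count through sequencing errors. Phred 36 corresponds to roughly one error in 4,000 raw bases, and at 140- to 250-fold coverage random errors almost vanish from the consensus. The public genomes may vary in quality, but a false marker would need the same wrong base in all six members of a group. An isolated error is much more likely to remove a true site from your list than to add a false one, so there is no reason to discount the figure.

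Give the method alongside the number, because kSNP3 detects sites with matching flanking sequence and the count belongs to that analysis. Suitable wording would be: "Using kSNP3 (k = 21), we identified 2,000 SNPs that distinguished the six cool-virulent strains from the six other strains in this panel. Of these candidate typing markers, 600 (30%) were predicted to alter a protein."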